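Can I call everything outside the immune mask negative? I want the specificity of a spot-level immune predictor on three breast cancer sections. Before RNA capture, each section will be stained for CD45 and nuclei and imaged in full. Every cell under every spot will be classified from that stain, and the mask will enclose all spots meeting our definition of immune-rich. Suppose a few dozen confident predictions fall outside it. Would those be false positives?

Best answer: Yes. Treating unmarked spots as negative goes wrong when the reference is a pathologist's hand-drawn outlines, which in breast cancer can skip real infiltrates and make correct calls look false. Your mask comes from classifying every cell on the very section you sequence. A spot lies outside it because its cells were counted and fell short of your definition, so each negative is a measurement. Count those predictions as false positives, and report specificity as the number of outside spots predicted negative divided by all outside spots.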